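Can a treatment change the ruler as well as the thing measured? I've been reading that yeast exposed to mating pheromone accumulate more fluorescent reporter whichever promoter drives it. The mechanism is unknown, but brighter cells can be mistaken for a gene switching on.

In neurons, paired sucrose pulses are used to measure vesicle refilling. Sucrose can also worsen electrical access to the cell, which by circuit theory makes the second response too small. The mechanisms differ, yet both treatments alter how much signal a given event yields.

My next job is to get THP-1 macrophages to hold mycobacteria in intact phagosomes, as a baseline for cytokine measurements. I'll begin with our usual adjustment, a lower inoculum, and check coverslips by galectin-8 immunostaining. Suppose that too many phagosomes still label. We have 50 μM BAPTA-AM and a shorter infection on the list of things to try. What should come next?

One of those options acts throughout the cell that has to generate my readout, so it could change the yield of signal too. BAPTA-AM would stand where pheromone and sucrose do, with galectin recruitment as the altered step. Here the error runs low. I'd pick the chelator as the winner and attribute cytokines to intact phagosomes that were actually leaking.

Galectin-8 recruitment can rely on local Ca²⁺ escape, and this dose practically wipes it out without stopping damage. That leaves nothing to rescale, unlike the yeast or neuron signals. I'll try the shorter infection first. If I go on to chelation, I'll judge it by galectin-3, which is still recruited, against vehicle and uninfected controls, logging galectin-8 separately. Galectin-3 can miss small holes, so before calling phagosomes intact I'll also require retention of preloaded dextran.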